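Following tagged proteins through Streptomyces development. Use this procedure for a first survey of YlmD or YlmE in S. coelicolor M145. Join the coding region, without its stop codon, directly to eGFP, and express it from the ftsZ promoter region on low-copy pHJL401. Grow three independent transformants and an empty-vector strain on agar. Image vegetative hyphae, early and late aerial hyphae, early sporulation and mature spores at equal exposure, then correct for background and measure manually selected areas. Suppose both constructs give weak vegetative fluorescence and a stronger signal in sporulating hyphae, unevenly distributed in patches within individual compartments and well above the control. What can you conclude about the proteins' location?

The telling detail is that the signal is patchy within individual compartments. Streptomyces is rich in proteases, so it is natural to wonder whether eGFP has been cut from its partner and is being imaged alone. Free eGFP, however, is small and soluble, and crosses a compartment in seconds or less. It would give a fairly even glow. Cleavage could add a diffuse background and reduce contrast, but it would not create distinct patches. Autofluorescence does not explain them either, since they are well above the empty-vector control at equal exposure.

The patches can therefore be attributed to the fusion proteins. For this first survey, record that tagged YlmD and YlmE are both present in sporulating hyphae and are unevenly distributed there, concentrating in local regions within compartments. Describe the pattern as patchy, without assigning it to a particular structure. The rise from weak vegetative fluorescence to a strong sporulation signal is what the ftsZ promoter region should produce, as it is strongly upregulated at that stage, so that timing belongs to the construct.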